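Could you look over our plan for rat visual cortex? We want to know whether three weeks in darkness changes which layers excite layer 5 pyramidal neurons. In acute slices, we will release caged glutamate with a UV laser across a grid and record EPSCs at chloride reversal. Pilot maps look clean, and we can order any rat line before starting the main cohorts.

Order PV-Cre rats and map every neuron with and without its parvalbumin (PV) neighbors briefly silenced. UV uncaging also recruits these interneurons, which spike first and apparently keep excitatory cells from firing. Your holding potential cannot restore those spikes, so altered inhibition after darkness could pass for altered wiring. GABA-A blockers would cause epileptiform activity.

Inject Cre-dependent eNpHR3.0 halorhodopsin virus 2–4 weeks before slicing, and confirm that expression covers the grid. On silenced trials, apply full-field 593 nm light from 7 ms before to 60 ms after each flash, bright enough to abolish evoked spikes in cell-attached recordings from labeled PV cells.

Sum EPSC amplitudes with onsets at 3–25 ms, then subtract spontaneous rate × mean amplitude × 22 ms. Compare the groups using silenced maps, and report each layer's silenced-to-control ratio.

The evidence is limited and comes from mouse somatosensory cortex, so let those ratios establish the effect in your rats. Some inhibition remains and slicing cuts axons, so even silenced maps are lower bounds.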